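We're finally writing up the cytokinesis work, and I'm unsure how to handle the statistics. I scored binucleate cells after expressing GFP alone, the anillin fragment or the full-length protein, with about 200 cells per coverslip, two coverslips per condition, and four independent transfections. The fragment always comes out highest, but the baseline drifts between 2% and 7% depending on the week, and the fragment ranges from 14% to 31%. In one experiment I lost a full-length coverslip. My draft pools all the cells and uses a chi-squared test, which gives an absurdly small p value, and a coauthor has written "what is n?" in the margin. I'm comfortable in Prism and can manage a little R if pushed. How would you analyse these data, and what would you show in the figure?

Your n is four, the independent transfections. Pooling treats every cell as a replicate, hence the tiny p value.

1. Combine duplicate coverslips into one percentage per condition per experiment. Keep the experiment with the lost coverslip, using the surviving one.
2. Logit-transform the proportions, ln(p/(1-p)), to even out the variance.
3. In Prism, run repeated-measures one-way ANOVA, matched by experiment to absorb the weekly drift. Use Tukey's test for all three comparisons and report confidence intervals.

Plot the untransformed percentages, with four points per condition, coloured and joined by experiment, and mark the means. State n, cells scored and the missing coverslip in the legend.

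If a reviewer wants the counts modelled, use a binomial mixed model in R's lme4, with random effects for experiment and condition within experiment.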